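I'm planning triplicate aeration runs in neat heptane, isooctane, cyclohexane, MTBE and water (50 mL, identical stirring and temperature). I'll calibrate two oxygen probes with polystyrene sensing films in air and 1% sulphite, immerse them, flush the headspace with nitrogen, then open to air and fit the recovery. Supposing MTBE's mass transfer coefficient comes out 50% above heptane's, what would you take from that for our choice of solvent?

I find it helpful to picture a dye molecule in the sensing film. During calibration it sits in glassy polystyrene, and how often oxygen quenches it depends on oxygen's solubility and mobility in that polymer. Air and aqueous sulphite leave those surroundings intact.

Then it goes into neat MTBE, which strongly swells polystyrene and may dissolve it. In a film only micrometres thick, I would expect solvent to reach the dye within seconds to minutes, so the change is under way during the nitrogen flush. The chains loosen, oxygen moves more freely, and the dye may wash out or leave with the film. By the time air returns, the calibration no longer describes the sensor. Cyclohexane also attacks polystyrene strongly, heptane and isooctane plasticise it more slowly, and water barely affects it.

Could that produce a 50% difference? A constant scaling error would cancel from a fit to the final plateau. But quenching is converted to oxygen through a nonlinear calibration, and here the zero, sensitivity and dye content can all drift during recovery. That bends the curve, and damage this severe could readily shift the fitted rate by 50%, if a usable signal survives. Both probes would suffer alike, so their agreement wouldn't reassure me. MTBE is only slightly less viscous than heptane, so although a modest real advantage is possible, I can't separate it from the film's response.

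I would therefore take nothing about solvent choice from that result, and I would suspect the sensor first. Before running, I'd soak spare films in each solvent for a full run's duration, looking for leached dye and changes in zero, span and response time. Expecting failure in MTBE and cyclohexane, I'd switch to probes rated for these solvents and calibrated in each, or measure uptake by pressure decay. I'd then compare kLa multiplied by oxygen solubility, which sets the maximum supply.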